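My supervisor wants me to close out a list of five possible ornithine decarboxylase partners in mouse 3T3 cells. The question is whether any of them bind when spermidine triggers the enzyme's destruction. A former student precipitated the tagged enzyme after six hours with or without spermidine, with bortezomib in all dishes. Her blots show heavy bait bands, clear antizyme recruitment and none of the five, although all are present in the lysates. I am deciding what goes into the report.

All I can write so far is "not detected in proteasome-inhibited cells." The antizyme band tempts me to say more, but an inhibitor can favor one partner at the same time as it weakens another. Because every dish had bortezomib, nothing here reveals whether it suppressed a response to spermidine.

This bait makes me especially wary because it is under product feedback. Preserving the enzyme might alter polyamine levels and therefore its associations. That is speculation. Even for HMG CoA reductase, where MG-132 can lessen UBIAD1 binding, the evidence is slight and the mechanism unsettled. I need a direct comparison.

1. I will start cells in medium without added polyamines, give spermidine with no bortezomib, and collect at 0, 30, 60, 90 and 120 minutes. Antizyme has to be translated first, so I cannot borrow the timing from another system.
2. I will blot each precipitate for the enzyme, antizyme and all five candidates, then take the earliest time with clear recruitment and workable bait. If the enzyme is scarce by then, I will pool plates.
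3. Using that interval, I will treat with vehicle or spermidine, both with and without bortezomib, on the same day. The pair without it has priority if cells run short.
4. I will lyse gently on ice with protease inhibitors and precipitate the tag, reserving some spermidine-treated lysate for nonspecific IgG.
5. I will confirm that spermidine increases antizyme association, then score each candidate as its band minus background, divided by precipitated enzyme.

A candidate that appears only without the drug was a false negative on the old blots. One that stays absent either way, with working controls, can reasonably be set aside for these conditions. We can keep using bortezomib to ask whether the enzyme's loss depends on the proteasome.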